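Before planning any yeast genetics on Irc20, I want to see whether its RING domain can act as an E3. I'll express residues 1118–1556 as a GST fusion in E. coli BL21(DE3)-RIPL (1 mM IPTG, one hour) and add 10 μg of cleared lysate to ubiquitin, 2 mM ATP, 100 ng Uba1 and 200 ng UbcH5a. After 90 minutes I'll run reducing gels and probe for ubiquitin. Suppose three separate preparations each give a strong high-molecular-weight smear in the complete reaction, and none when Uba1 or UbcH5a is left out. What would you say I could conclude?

Following the ubiquitin, it passes from Uba1 to UbcH5a as a thioester and then onto lysines. Your reducing gel strips the thioesters, so the smear represents stable conjugates, and the omissions show that they came through both enzymes rather than being cross-reacting bacterial material.

Could the lysate or GST drive that last transfer? BL21 has no ubiquitin conjugation system or known E3, and GST isn't a ligase. Both could supply acceptor lysines, and GST dimerisation may help a RING work, but neither should generate strong chain synthesis. Bacterial ATPases and proteases would mostly reduce your signal.

UbcH5a can also transfer some ubiquitin without an E3, which your omissions don't test. At 200 ng, however, I'd expect mainly faint, small conjugates, well short of a strong high-molecular-weight smear. A GST-only lysate lane would confirm that cheaply.

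You could reasonably conclude that Irc20 residues 1118–1556 have E3 activity in vitro with UbcH5a, which is enough to justify the genetics. The blot won't tell you whether the chains are free or attached to the fusion or other proteins, nor identify a yeast substrate or E2. A RING cysteine mutant would tie the activity to the RING itself and give you a useful allele.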